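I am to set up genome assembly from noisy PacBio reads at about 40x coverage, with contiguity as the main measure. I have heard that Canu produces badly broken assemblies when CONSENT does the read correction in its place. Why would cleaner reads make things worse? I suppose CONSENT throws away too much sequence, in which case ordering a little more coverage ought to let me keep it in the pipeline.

I should separate the effect from my explanation of it. The effect is known: on real Arabidopsis and simulated C. elegans reads, substituting CONSENT for Canu's correction leaves less than a tenth of the NGA50, the reference-aligned measure of contiguity. In Arabidopsis, roughly a third of the assembly disappears too.

The reason is unknown. Lost coverage is one candidate, and a poor fit between these reads and Canu's settings is another. Buying more sequence would mean spending money on a guess, whereas supplying raw reads is known to restore the length and avoid the fragmentation.

A good miniasm result would not reassure me, since miniasm copes far better with the very same corrected reads. Nor would a normal assembly size. I will compare both total length and length in contigs over 50 kb with the expected genome size, but that only catches gross collapse, and contiguity can be ten times worse at full length.

I can act without knowing the mechanism. The sequencing order stays at 40x, and Canu gets the raw reads to correct for itself.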